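Whatever a preparation leaves behind may differ from what it collects, because size and attachment often go together with biological state.

In flies lacking the protein parkin, damaged mitochondria accumulate a chemical tag. Isolating mitochondria by centrifugation hides most of this increase, probably because the swollen, broken ones end up in discarded fractions. Extracts of whole flies show it clearly.

Mouse intestine cultured overnight sheds its villi, the small projections of its lining, into the medium. These can carry the entire detectable response to a stimulus, so harvesting only the remaining tissue makes the gut seem unresponsive. In both cases, an ordinary handling choice sends the interesting material to waste.

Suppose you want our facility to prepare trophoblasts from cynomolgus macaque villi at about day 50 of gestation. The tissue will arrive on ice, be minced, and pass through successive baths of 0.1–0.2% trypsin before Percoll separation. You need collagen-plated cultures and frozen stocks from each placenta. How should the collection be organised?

The last bath you collect draws the line between sample and waste. Tissue remaining in the flask, like the fly fractions or the spent medium, may hold what you came for, and an early stop could make a good placenta seem poor. Collecting everything together is no solution, since you need purity as well as yield.

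In rhesus villi of this age, digests 4–8 give far more cells than digests 1–3. After Percoll and plating, expect over 90% to be cytokeratin 7-positive and vimentin-negative, against about 40% early, when double-positive cells are the main impurity. For cynomolgus tissue this is only a suspicion, so we recommend a pilot. Run two 10-minute rounds and six shaken 30-minute rounds, using 0.1% trypsin first and 0.2% thereafter. Process each separately, stain for both markers after 24 hours, and choose your pool by purity, yield, attachment and recovery from thawing.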